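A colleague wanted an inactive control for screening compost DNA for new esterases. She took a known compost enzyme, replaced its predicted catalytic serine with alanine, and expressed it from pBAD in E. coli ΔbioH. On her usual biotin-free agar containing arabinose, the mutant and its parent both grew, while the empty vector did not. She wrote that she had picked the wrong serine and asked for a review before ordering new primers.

Rejecting this serine now could discard the true nucleophile. The biotin requirement is so small that an abundant, nearly dead enzyme can satisfy it.

She should repeat the streaks on biotin-free glycerol medium, leaving out arabinose, and judge the mutant there as long as the parent grows and the vector does not. Should the parent fail, she should add just enough inducer to restore it. If the mutant alone depends on induction, her original prediction remains plausible, pending assays of purified protein. It would still make an unsuitable negative control on induced plates.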